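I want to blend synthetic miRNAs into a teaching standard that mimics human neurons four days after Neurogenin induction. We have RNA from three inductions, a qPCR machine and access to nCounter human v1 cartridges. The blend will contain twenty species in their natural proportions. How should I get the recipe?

You will be converting signals from different sequences into proportions, and any sequence recovered badly hands its share to the others. Short-read assemblies of GC-rich bacteria can similarly omit entire gene clusters, possibly through library bias.

A recipe taken from the panel alone could lack its main ingredient. The v1 kit can miss miR-124, for unknown reasons, even when qRT-PCR indicates that it dominates these neurons.

Use the panel for breadth, then run qPCR on the same RNA for biologically expected miRNAs, including miR-124, plus two anchors measured well on both platforms. Estimate missed counts as normalised anchor counts × 2^(anchor Cq − target Cq), and average across anchors. Since your percentages matter, calibrate target and anchors with synthetic standards. Recompute all shares before choosing your twenty.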